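A hasty reader who finds that an RNA has gained 28 daltons may assign two methyl groups. But a 38-dalton propargyl tag at adenosine's N3 position gives that same gain after gel purification, probably through ring opening and loss of a formyl group. The handling has changed the molecule.

Whenever processing permits extra chemistry, the substance measured may differ from the one on the label.

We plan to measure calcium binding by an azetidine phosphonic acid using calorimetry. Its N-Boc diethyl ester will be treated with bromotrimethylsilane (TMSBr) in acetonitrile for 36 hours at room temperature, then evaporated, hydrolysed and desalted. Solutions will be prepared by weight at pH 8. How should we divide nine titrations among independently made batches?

Match the parts before allocating replicates.

| Part | RNA | Calcium ligand |
|---|---|---|
| Trusted operation | Purification | Deprotection |
| Susceptible site | Tagged ring | Unmasked amine |
| Attacking species | Probably water | Ethyl bromide from the esters |
| Misreading of +28 | Two methyl groups | Leftover monoethyl ester |

The mechanisms differ, but repetition would reproduce either artefact. Every batch could contain N-ethyl ligand, so weighing would overstate the intended compound, and nine concordant titrations could describe a mixture.

Settle the synthesis first. Released ethyl bromide can alkylate nitrogen at room temperature, whether or not base is added. Put 3-mercaptopropyl silica and triethylamine into the flask together, trying three to four equivalents of thiol and six of base ahead of roughly five of TMSBr. Both the risk and the remedy are extrapolated from piperidines, so check each desalted batch by LC-MS, and assign any +28 species by NMR. Once three batches are free of N-ethyl product and monoester, titrate each three times.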